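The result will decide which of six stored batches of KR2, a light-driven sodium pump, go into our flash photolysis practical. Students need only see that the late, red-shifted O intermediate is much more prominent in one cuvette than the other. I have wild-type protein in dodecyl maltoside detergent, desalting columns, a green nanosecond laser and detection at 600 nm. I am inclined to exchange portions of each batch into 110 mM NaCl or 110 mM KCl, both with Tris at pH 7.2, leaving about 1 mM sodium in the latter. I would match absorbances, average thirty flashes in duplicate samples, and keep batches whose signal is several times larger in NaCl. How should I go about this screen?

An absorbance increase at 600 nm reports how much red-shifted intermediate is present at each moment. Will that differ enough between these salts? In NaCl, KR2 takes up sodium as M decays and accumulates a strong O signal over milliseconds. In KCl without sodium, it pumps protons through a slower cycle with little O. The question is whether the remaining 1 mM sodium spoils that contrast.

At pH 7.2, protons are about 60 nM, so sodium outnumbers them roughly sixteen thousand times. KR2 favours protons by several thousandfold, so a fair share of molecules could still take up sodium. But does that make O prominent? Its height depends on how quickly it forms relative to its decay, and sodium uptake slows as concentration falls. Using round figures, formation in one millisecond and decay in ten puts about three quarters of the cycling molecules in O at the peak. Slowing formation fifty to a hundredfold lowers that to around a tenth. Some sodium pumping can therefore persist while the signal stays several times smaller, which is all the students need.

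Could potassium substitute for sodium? It outnumbers sodium about a hundred to one in that cuvette, so even a strongly selective pump might accept some. The buffer recipe cannot tell me whether KR2 does. That had to be measured, and limited experimental evidence suggests the protein can pump potassium weakly and show a small O signal with it. Findings differ among laboratories, so I would look at the KCl trace without assuming it must be flat.

Would such a signal change which batches I keep? The students need only see a large difference between two cuvettes, and nobody has to identify the ion behind the smaller peak. The screen measures that very difference, so any potassium contribution is already included in the result by which each batch is judged.

I am confident in going ahead as proposed. I would exchange portions into 110 mM NaCl or 110 mM KCl with Tris at pH 7.2, match absorbances, average thirty flashes in duplicate, and keep the batches whose millisecond peak at 600 nm is several times larger in NaCl.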